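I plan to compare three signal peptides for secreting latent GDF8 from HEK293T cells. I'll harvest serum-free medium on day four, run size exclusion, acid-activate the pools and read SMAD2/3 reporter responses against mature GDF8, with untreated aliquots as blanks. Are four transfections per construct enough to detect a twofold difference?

Before choosing a number, consider that you are crediting one protein with the output of a whole pathway. Other contributors inflate such totals whenever the blank fails to reproduce them. Electrophysiologists meet this when the largest current in a recording is credited to an accessory protein, although a slow current flows even without it.

Your pools retain host proteins, and acid can make such material signal, possibly by releasing TGFβ. That activity could be silent in your blanks, titrate nicely and fall on the standard curve. It would flatter the weakest construct most, shrinking a true twofold difference however often you repeated it.

Assay non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist. Convert both readings to concentrations, subtract, and count only what is blocked. The remainder should resemble empty-vector medium purified and acidified identically. Confirm without acid, using reporter cells transfected a day earlier with the activating protease TLL2. Then set your replicate number from the scatter in GASP1-sensitive activity between pilot transfections.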